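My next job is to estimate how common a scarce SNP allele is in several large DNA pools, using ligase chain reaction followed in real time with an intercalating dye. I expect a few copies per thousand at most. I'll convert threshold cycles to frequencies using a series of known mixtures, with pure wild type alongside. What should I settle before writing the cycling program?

I need to settle the fluorescence hold first. I'd be tempted to allow extra time and trust a good standard curve, but efficiency won't reveal the cost. In the sheep PRNP V136 assay, going from 30 to 40 seconds leaves efficiency intact while wild-type signal arrives about two cycles sooner, roughly tripling the lowest detectable and quantifiable frequencies. That isn't established for my SNP, but such a loss could bury my pools in background, and avoiding it costs almost nothing. I'll use the briefest hold at which our instrument reads dependably.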